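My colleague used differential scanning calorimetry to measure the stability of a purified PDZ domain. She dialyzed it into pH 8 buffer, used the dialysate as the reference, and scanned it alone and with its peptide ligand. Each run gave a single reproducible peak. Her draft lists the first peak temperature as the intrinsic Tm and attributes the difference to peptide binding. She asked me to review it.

Most people would repeat the scans and inspect the baseline subtraction. Neither reveals stray metal, which can cling to a protein with no recognized metal site, persist through ordinary dialysis and raise Tm in every scan.

I recommended comparing untreated material with Chelex-treated material. She should equilibrate washed resin to the assay pH, then give half the protein, the buffer and the peptide separate one-hour treatments at about 50 mg/mL. After removing the resin, she should store them in metal-free plastic and recheck pH and concentration. Both preparations need triplicate scans, alone and with peptide, at identical concentration and scan rate.

If untreated Tm exceeds treated Tm by clearly more than the scatter, metal such as zinc is a suspect. Agreement with about 1 mM EDTA, a plateau on retreatment and recovery with one equivalent of metal would support that reading. Her present scans cannot say whether any effect exists.

The revised draft should state the treatment and take both the baseline and the peptide shift from treated samples.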